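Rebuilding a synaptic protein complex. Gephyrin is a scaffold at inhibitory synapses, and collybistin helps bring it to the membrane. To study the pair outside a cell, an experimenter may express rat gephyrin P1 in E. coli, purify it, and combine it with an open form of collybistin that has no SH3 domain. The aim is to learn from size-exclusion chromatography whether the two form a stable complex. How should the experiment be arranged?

The most consequential choice comes during gephyrin purification. Custom favors keeping the tidy trimer peak and rejecting anything larger. Yet without lipid those trimers form no complex that the column can detect, although weak binding could escape it. The larger species are enzymatically active, and they do assemble with collybistin.

1. During preparative size exclusion, save the higher oligomers (apparent mass about 1.2 MDa) and the trimers (about 315 kDa) as separate pools.
2. Combine 1.5 nmol of each pool with 1.5 nmol of collybistin in 90 µL.
3. Prepare a second pair of mixtures that also contain 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles. DDM by itself is ineffective.
4. Set up each protein alone, with and without lipid, since Folch alters where collybistin elutes.
5. Incubate for 30 minutes on ice and run on Superose 6 at 4°C, including 0.01% DDM in the buffer for lipid samples.
6. Examine the void fractions on a gel for both proteins. The nominal size, above 5 MDa, provides neither a true mass nor a stoichiometry.

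Trimers with Folch give about as much complex as higher oligomers without it, and higher oligomers with Folch give the most.

Why do the two pools behave differently? The cause has not been settled. Assembly does require gephyrin's E-domain to dimerize, and a variant unable to do so makes neither higher oligomers nor complex. That may explain the difference between the pools, but higher oligomers might simply grip collybistin through more binding sites. The procedure works in either case.

Let the controls decide the next step. A comparable void peak from either protein alone calls for fixing aggregation first. If your trimers assemble in plain buffer, keep using them. If assembly needs higher oligomers or lipid, adopt those conditions, and use both when yield matters.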